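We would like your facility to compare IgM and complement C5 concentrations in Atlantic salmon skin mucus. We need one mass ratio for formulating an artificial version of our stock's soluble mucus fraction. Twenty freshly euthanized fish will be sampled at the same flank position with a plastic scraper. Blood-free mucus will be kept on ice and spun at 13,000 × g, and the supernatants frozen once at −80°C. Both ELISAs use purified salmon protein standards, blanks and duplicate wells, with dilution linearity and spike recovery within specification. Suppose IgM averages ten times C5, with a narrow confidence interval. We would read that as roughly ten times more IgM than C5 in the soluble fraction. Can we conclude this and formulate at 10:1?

The ELISAs register antibody-recognizable protein in the supernatant, expressed against purified standards. I need to know whether a tenfold difference could appear without a tenfold difference in soluble mass, or whether much soluble protein could go unseen.

My first thought is the spin. Protein bound to mucin aggregates or cells will pellet, perhaps more of one analyte than the other. That would distort a ratio for whole mucus, but the formulation is meant to copy the soluble fraction, so the pelleted material is properly excluded. Free IgM, even as a tetramer of roughly 800 kDa, is far too small to sediment appreciably in an ordinary 13,000 × g spin.

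Could IgM simply give more signal because it has repeated epitopes? Each assay is read against its own purified salmon protein, so size and antibody affinity are absorbed into the calibration. The molar ratio would be quite different, nearer two or three to one, but the recipe calls for mass.

Mucus might instead suppress the C5 signal or add background to the IgM signal. Acceptable spike recovery and dilution linearity argue against interference large enough to matter here. Plasma could supply both proteins, but the samples are blood-free. Variable water pickup during scraping dilutes both equally and cancels within each fish.

I also wonder about cleavage, since a fragment can retain an epitope and a complex can hide one. Fresh collection, ice and a single freeze limit changes after sampling, and rapid destruction in the extract should have lowered spike recovery. Any processing that occurred on the fish means the values describe immunoreactive protein and do not establish functional activity. However, the request is for an approximate concentration ratio, and it makes no claim about complement function.

Finally, twenty fish sampled at one position give a consistent estimate for this stock's flank mucus. Individuals may differ, but dividing mean IgM by mean C5 gives the ratio in an equal-volume pool, which is a sensible thing for a single recipe to imitate.

None of this gives me a reason to alter the plan. If the result comes out as supposed, I would conclude that the soluble fraction contains roughly ten times more IgM than C5 by mass, and formulate at 10:1.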